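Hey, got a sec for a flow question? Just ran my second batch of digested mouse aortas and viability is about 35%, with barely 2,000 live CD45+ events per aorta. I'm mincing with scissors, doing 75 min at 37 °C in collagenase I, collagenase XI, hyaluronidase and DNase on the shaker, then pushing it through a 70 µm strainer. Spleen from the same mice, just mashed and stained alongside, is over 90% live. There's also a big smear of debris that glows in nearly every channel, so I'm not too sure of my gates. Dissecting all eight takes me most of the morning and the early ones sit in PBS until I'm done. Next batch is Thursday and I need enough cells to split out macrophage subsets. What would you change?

I'd fix the wait in PBS first, then shorten the digest. Your spleen makes staining an unlikely culprit, though it doesn't test the digestion. Perfuse with cold PBS, hold the aortas intact on ice in RPMI with 2 to 5% FBS, and start digesting within about an hour. That probably means recruiting a second dissector or running staggered batches with your groups mixed across them.

Try 45 to 50 minutes with gentle shaking. The usual mix is 450 U/mL collagenase I, 125 U/mL collagenase XI and 60 U/mL each of hyaluronidase and DNase I, in buffer containing calcium and magnesium. Check your lots' activities, and cut roughly 1 mm pieces with sharp scissors. Quench with cold medium containing serum, pipette gently and rinse through the strainer, since grinding kills cells and forces matrix through. Spin at 400 g for five minutes.

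The glowing smear is probably elastin, lipid and dead cells, so your true viability may be better than 35%. Trim off fat and lymph nodes but keep the adventitia, where many macrophages live. Use Fc block and a bright red-excited CD45, plot it against an empty channel, and then assess viability within CD45+ events. Gate generously, because macrophages autofluoresce too, and use aortic FMOs. I'd skip cleanup columns and gradients, which cost too many cells.

Before Thursday, if you can, mince two fresh spare aortas together and split them between 45 and 75 minutes, comparing live CD45+ yield with counting beads. If both look good, the wait was the problem. If 45 wins, you were overdigesting. If both are poor, run some spleen through the enzymes, and change lots if it dies too.

For subsets, acquire the whole tube and aim for at least a few hundred events in your rarest population. Healthy aortas may only yield a few thousand leukocytes anyway, so unless the trial improves things substantially, pool two or three per sample and count each pool as one replicate.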